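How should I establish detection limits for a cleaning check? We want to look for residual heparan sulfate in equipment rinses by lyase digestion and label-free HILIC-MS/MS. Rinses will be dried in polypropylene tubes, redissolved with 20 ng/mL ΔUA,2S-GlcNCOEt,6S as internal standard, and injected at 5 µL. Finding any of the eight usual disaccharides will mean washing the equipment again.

Best answer: Consider what a perfectly clean rinse will contain when it reaches the instrument. You will have added a near relative of something you are seeking, and whatever background that brings remains even when there is nothing to find.

Here the pair is your standard and ΔUA,2S-GlcNAc,6S, which is only 14 Da lighter. A false peak for the latter could have you rewashing clean equipment indefinitely.

The spike can determine how little of its closest analogue you can detect, leaving it roughly tenfold worse off than the other seven. An impurity is plausible, though unproven. Derive each limit, therefore, from replicate blanks containing the spike. Calculate R, the analyte's summed fragment area over the standard's area, and fit it against amount, with several levels between 0.025 and 0.25 pmol. With s as the standard deviation of R in those blanks, estimate detection at 3.3s/slope and quantification at 10s/slope. Confirm both with replicate low standards, and subtract the blank's R before judging a rinse.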